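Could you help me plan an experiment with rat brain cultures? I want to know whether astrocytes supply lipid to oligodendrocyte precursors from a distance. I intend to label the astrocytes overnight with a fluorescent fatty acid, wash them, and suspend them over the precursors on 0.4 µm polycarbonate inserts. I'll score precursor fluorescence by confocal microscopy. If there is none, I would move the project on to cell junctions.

Before switching to junctions, give the precursors unfiltered medium conditioned by labeled, washed astrocytes. A negative insert can coexist with labeling by medium, as it does when neutrophils are the donors and dormant colorectal cancer cells the recipients. That is a qualitative result from one pairing, and it may or may not carry over to glia.

Include the final wash and probe-only medium, and check astrocyte viability. Deal with carryover first if the wash labels cells. If only conditioned medium works, divide a batch and filter half through 0.4 µm polycarbonate. Apply both halves at equal volumes and times, with filtered and unfiltered probe-only medium beside them. Confirm transfer using isotope-labeled fatty acid.

Why would the two formats disagree? The reason isn't known. Lipid might ride in vesicles or droplets too big for the pores, or the insert setup might dilute or adsorb the label. The medium's signal might also be merely leaked dye or debris.

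Keep the inserts, add the medium arm, and don't redirect the project on a dark insert alone.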